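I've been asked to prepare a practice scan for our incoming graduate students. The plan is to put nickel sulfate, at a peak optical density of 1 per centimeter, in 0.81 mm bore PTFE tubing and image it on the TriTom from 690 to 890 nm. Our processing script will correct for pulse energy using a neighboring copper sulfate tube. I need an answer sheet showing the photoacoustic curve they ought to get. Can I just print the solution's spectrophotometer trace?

The tubing makes me pause, because ICG in narrow PTFE images as a ring, with a spectrum about 20 nm redder than in a cuvette and bands closer in height. A spectrophotometer trace would be the wrong answer sheet for that dye.

But the students will be measuring nickel sulfate. Under these conditions it gives a fairly uniform disc, and its copper-normalized photoacoustic spectrum follows its absorbance. The ordinary expectation is the right one. I'll measure the same solution in a cuvette and print that trace as the answer.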